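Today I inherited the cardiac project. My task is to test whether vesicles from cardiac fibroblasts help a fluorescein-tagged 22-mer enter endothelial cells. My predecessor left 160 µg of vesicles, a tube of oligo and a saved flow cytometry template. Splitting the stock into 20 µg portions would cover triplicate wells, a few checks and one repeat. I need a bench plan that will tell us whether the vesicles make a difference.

My portions are tiny, and that settles the design. I would normally pellet loaded vesicles to get rid of leftover oligo, yet a single ultracentrifuge run at this scale can take nearly all their signal with it. I couldn't then tell a poor carrier from an empty tube. Having no recovery data, I will apply everything and subtract what oligo achieves unaided.

First, I'll bring 20 µg of vesicles and 1 nmol of oligo to 20 µL in DMEM, which supports loading and suits the cells.

Second, I'll snap-freeze in liquid nitrogen, leave the tubes 10 minutes at −80 °C, thaw them at 25 °C and shake at 700 rpm for 10 minutes, three times in all.

Third, each tube goes straight onto about 100,000 cells, with no spin or wash, for a total of 250 µL in medium with vesicle-depleted serum.

Fourth, my key control gets the entire 1 nmol in DMEM without vesicles. Dividing input by well volume gives 4 µM for both arms. Using only the estimated loaded amount would wrongly credit the vesicles with uptake of free oligo. I also need untreated and lipofected wells.

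Fifth, at four hours I'll wash and harvest the cells for flow. My result is the vesicle arm's fluorescence less the control's, reported beside percent positive. A slim margin calls for a vesicle titration, and even a wide one won't prove encapsulation or cytosolic entry.

One spare portion goes onto 4 µm aldehyde/sulfate latex beads to confirm loading, with low-speed washes and an oligo-only sample that ought to stay dark. Evidence on spin losses is sparse, so before trusting any cleanup I'd compare bead fluorescence on either side of it, adding a vesicle marker to help distinguish lost vesicles from lost cargo. If the naked oligo enters readily, or someone needs the loaded dose, I'll have to make more vesicles and validate a purification.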